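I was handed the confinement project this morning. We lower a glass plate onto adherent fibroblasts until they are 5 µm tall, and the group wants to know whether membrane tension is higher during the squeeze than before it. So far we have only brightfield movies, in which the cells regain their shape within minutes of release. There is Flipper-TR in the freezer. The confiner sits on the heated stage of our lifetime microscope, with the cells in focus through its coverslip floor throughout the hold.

A hasty answer from cells fixed after release would describe the wrong moment and lose each cell's own baseline. I did consider fixing, because Flipper-TR lifetime differences can survive paraformaldehyde if cells are stained alive and fixed while still perturbed. Together with an identically fixed osmotic control, that is useful when cells would recover before reaching the objective. Ours are already over the objective while they are squeezed, so I will image them live as usual.

I will stain with 1 µM probe for 40 minutes at 37 °C, record each cell at its equator, lower the plate, refocus and record again at set times. An unconfined dish on the same schedule will reveal any drift. I will fit two exponentials and take the component with most photons, normally the longer one.

My result will be each cell's lifetime during confinement minus its starting value. Since lipid composition also affects the probe, I will describe a rise as consistent with higher tension.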